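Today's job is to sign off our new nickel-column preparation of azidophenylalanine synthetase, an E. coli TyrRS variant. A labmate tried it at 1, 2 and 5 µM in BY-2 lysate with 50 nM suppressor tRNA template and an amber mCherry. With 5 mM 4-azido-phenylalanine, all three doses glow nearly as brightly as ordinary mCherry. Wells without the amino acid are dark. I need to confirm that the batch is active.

Red signal appears whenever a charged suppressor tRNA carries a ribosome past the amber codon, whichever enzyme did the charging. In BY-2, the plant's own synthetases seem able to put this azide on this tRNA. The dark wells therefore only tell me that natural amino acids give little readthrough.

I am tempted to read the flat dose response as enzyme in excess, but a dead batch could look identical. The dose I am missing is zero.

I will repeat the series with a buffer-only addition, keeping the azide and tRNA template in. After removing the template-free blank from all readings, I will calculate (with enzyme − zero enzyme)/ordinary mCherry. I will sign only if that gain is consistently positive across replicates.

If the zero wells are also nearly as bright as ordinary mCherry, good enzyme would have no room to show itself. Then I will cut the azide or tRNA template and rerun every dose. The host route is poorly characterized, so I should not guess its size in our lysate.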